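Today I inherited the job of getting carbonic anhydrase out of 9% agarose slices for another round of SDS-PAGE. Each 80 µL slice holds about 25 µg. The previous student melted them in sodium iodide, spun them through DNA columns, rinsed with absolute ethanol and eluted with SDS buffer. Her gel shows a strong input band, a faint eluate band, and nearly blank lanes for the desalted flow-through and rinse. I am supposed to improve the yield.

Those blank lanes suggest that binding worked and the protein never left the column. Tuning capture would gain me little. I could put DTT in the eluent, but that alone is insufficient, possibly because oxidized aggregates have already formed during melting.

I will therefore add 12 µL of fresh β-mercaptoethanol, about 1%, before heating each slice with 800 µL of 7.5 M NaI and 320 µL of 3.75 M NaCl. Her rinse and elution can stay. Since the size of the gain is uncertain, I will process one slice without thiol alongside.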